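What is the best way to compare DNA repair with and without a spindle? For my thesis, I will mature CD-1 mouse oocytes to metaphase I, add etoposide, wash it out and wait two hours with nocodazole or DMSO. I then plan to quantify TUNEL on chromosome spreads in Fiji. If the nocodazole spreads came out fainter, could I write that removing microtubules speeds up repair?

Most people would normalise to freshly damaged spreads, add a nocodazole-only control and trust the result if both looked right. Both will look right, and you will still be misled. During recovery, TUNEL falls further in nocodazole although plenty of damage is left. Disorganised bivalents may keep the enzyme out, or the ends may become harder to label, so selecting tidy spreads is no safeguard.

Expect those fainter spreads, and measure recovery with an alkaline comet assay. From every collection, save oocytes that are undamaged, freshly damaged and recovered, in both nocodazole and DMSO. Measure tail DNA, then work out (recovered − undamaged)/(freshly damaged − undamaged) for each condition in each replicate. This is the fraction of damage left. If your thesis specifies double-strand breaks, run a neutral comet too, because the alkaline one also picks up single-strand and alkali-labile lesions.

Describe the faint TUNEL signal as probable under-detection, and write that repair is better only if the comet fraction is lower in nocodazole than in DMSO.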